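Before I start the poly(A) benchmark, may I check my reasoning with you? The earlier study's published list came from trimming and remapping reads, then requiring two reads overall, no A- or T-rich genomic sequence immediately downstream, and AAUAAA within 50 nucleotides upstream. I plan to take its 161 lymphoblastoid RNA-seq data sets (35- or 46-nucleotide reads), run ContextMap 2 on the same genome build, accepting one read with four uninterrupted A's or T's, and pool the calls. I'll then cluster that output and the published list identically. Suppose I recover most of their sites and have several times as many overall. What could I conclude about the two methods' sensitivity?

Using the same reads, genome build and clustering removes several sources of difference, and recovering most of their sites would be encouraging. But the evidence needed to make a call is very different. They required two reads, a clean downstream sequence and AAUAAA, while you would accept one read with four A's or T's.

How easily could that arise without a tail? Four random bases are all A or all T about once in 128 tries, and real transcripts are often richer in such runs. Sequencing errors, unrecognised splice junctions and misplaced short alignments all create unaligned ends, and trimming a 35-nucleotide read leaves only about 31 bases to map. Across 161 data sets, real sites keep recurring while scattered errors keep adding new clusters. False calls could therefore make up much of your surplus. Some extras will be real, including sites with variant signals that their filter deliberately excluded, but the totals cannot separate the two.

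I would apply their filters to your calls, then compare both methods against independent 3′-end sequencing at matched precision. I would also check the new-only sites, before motif filtering, for an AAUAAA peak roughly 10–30 nucleotides upstream, compared with the shared sites and with background.

As planned, you could conclude that ContextMap 2 recovers most of the published sites and yields more candidates under looser criteria. You could not yet conclude that it is the more sensitive method.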